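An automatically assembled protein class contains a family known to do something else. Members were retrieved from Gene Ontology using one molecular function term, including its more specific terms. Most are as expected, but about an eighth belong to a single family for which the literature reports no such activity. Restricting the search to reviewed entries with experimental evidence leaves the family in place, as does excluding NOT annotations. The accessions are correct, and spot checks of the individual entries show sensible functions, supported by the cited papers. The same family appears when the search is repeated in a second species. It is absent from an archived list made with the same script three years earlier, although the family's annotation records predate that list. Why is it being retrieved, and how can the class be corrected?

The likeliest cause is a change in the ontology itself. A term correctly assigned to this family has probably become a descendant of your query term through a new or altered relationship. That would explain why old, sound annotations now retrieve the family in both species, since evidence codes support only the link between protein and term. Even is_a links can be wrong: the 2025-03-16 release places glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171), although glutamate only opens the channel and inorganic ions pass through.

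1. Export the directly annotated GO term for each retrieved protein, as propagated annotations may already carry the error. The family will probably enter through one shared term.
2. Trace that term's path to your query term in QuickGO, and compare its history or the current and archived ontology files. Running today's annotations against the old ontology is the decisive test, because the family should disappear.
3. Inspect the relationships along the path. If it uses has_part or regulates, your search is following links that don't imply the activity, so restrict expansion to is_a. A service's defaults can change even when your script doesn't.
4. If the path is entirely is_a, read the definitions. Either the parent is broader than your intended class, or the link is wrong and should be reported on the GO ontology GitHub tracker. In both cases, exclude the misfitting term and its descendants from the expansion, retaining proteins that qualify through another term. Confirm that the family is gone and known members remain.

If the path hasn't changed, check for term merges or remapped annotations. Excluding the family by InterPro identifier is a reasonable stopgap. Save the final term list and pin both ontology and annotation releases.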